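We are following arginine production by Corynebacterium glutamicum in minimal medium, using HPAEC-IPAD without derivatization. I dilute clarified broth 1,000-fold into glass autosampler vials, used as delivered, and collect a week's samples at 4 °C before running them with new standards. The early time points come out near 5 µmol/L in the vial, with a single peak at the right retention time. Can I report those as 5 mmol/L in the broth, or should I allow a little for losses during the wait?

Reporting 5 mmol/L could substantially overstate the titre, and allowing for losses would make it worse. Unwashed glass adds a peak that merges with the barely retained arginine. It amounts to roughly half a µmol/L when fresh and 2 to 3 after a cold week, so perhaps half your signal comes from the vial. New standards miss that growth.

Evidence across suppliers is thin, so inject pure water from your own vials, both freshly filled and stored for a week. Convert the peak to apparent arginine, b. At true in-vial concentration C, the bias is about 100 × b/C percent, and you need C above 20b to stay under 5%.

The best fix is to dilute the broth again into polypropylene, with standards and blanks in polypropylene too. If you must use glass, soak it in detergent for 12 hours, rinse thoroughly with pure water, and dry at 80 °C. Check stored blanks afterwards, because washing is unproven for storage. Finally, run uninoculated medium alone and spiked at three levels, aiming for 90–110% recovery.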